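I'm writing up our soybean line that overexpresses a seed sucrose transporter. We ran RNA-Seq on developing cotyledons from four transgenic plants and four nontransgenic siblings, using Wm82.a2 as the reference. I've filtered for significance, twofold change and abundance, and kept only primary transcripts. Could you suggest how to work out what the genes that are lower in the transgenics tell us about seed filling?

The natural first move is to sort them by function, but some may not represent mRNAs. Wm82.a2 lists dozens of ribosomal DNA segments as genes, and less rRNA in your transgenic libraries could carry them through all your filters together. They can approach a third of one direction, although evidence is sparse, so check your own list. Flag transcripts matching nuclear or organellar rRNA at about 90% identity over 100 bases. Count those separately, renormalize and retest without them, and report both sets of totals. Then interpret what remains.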